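An hour at 65 °C, followed by a chemical inhibitor, is supposed to silence a mouse tissue's own phosphatases, leaving only a heat-resistant reporter enzyme to show where an introduced gene is active. Yet kidney extracts can keep plenty of native activity, from an unidentified enzyme, so the gene seems to be working in the wrong organ.

Bacterial geneticists meet something similar when they keep a DNA-moving enzyme switched off until it is needed. Cells carrying a hyperactive version can die out anyway, probably because the switch leaks and a trace of so potent an enzyme damages their DNA. In the kidney, and probably in the bacteria too, a treatment trusted to abolish an activity leaves enough to matter.

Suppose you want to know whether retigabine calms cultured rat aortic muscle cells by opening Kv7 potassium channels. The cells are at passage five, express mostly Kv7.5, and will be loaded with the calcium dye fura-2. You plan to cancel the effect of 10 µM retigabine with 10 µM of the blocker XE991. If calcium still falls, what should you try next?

This design also relies on a shutdown that nobody has measured, and leftover activity is easily credited to something else. XE991 corresponds to the heat or the genetic switch, and unblocked channels to the surviving enzyme. The difference is that you add an amplifier yourself, retigabine, so subtracting a fixed background won't help. You could end up hunting a second target that isn't needed.

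At 10 µM, XE991 removes over 80% of Kv7.4 current, and retigabine restores little. Kv7.5-containing channels can keep about half, and the opener can drive them above their original level. Laboratories don't all agree, so measure this next. Under voltage clamp, record current in vehicle, in XE991, and in both drugs. Divide the current regained by the current lost, with one meaning full rescue. Then raise the blocker concentration, which should weaken rescue through Kv7. Turn to other targets, such as calcium channels, if retigabine still works once you have confirmed nearly complete block.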